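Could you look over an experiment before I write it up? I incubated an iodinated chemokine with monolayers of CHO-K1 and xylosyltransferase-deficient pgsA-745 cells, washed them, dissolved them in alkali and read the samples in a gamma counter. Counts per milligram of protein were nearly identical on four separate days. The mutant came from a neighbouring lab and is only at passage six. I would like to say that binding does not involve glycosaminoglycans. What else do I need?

You first need to know whether the individual cells in those mutant wells lack heparan sulfate (HS). Even at passage six, HS-producing cells may be present, and they can take over in weeks. There is little evidence on how often this occurs, so check directly.

Your counter pools all the cells. If a fraction f binds like the parent, the observed difference is (1 − f) times the true one, so a culture that is four-fifths positive shows only a fifth of the effect. All four repeats would share that error. Here is my plan.

1. Above all, stain both lines with anti-HS antibody 10E4 at the passage you use for binding. Rest trypsinised cells in medium for about an hour, and include a viability dye and a secondary-only control. Estimate f from the flow cytometry histograms.

2. If the mutant contains positive cells, plate it at 0.5–1 cell per well. Confirm single colonies under the microscope and stain about twenty clones. Keep a negative clone and a positive sibling.

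3. Freeze both promptly, and restain them whenever you run an experiment.

4. Measure binding on ice by flow cytometry with fluorescent chemokine. Subtract each clone's unstained median, then subtract the negative clone's value from the positive clone's. This estimates glycosaminoglycan-dependent binding.

5. Add heparin or HS together with the chemokine, starting at 0.03–3 µg per 100,000 cells, and use hyaluronan as an unsulfated comparator. Selective inhibition supports recognition of sulfated glycosaminoglycans. Failed competition does not exclude it, especially for a weak binder.

Describe any binding left on negative cells as HS-independent, because the stain does not report on other glycosaminoglycans, sialylated glycans or sulfated lipids.

If your mutant proves uniformly negative and the parent positive, equal counts above assay background support HS independence under your conditions. Until then, the result is inconclusive.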